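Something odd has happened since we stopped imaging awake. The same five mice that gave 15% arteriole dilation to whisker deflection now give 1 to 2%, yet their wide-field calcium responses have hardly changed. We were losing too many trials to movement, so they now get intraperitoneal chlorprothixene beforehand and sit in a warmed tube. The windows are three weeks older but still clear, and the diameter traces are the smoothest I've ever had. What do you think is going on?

My best bet is the chlorprothixene. It can nearly abolish evoked arteriole dilation while leaving wide-field calcium responses largely intact, possibly by blocking alpha-1 adrenergic receptors on smooth muscle. It also antagonises dopamine, serotonin, histamine and muscarinic receptors, so it can disturb vascular tone, blood pressure and dilator signalling. Those very smooth traces fit, because healthy awake arterioles fluctuate constantly. Less movement explains some of the smoothness, but you have probably lost vasomotion too.

The drug does not do this in every preparation, so check it in yours. First compare absolute resting diameters of the same segments in your old and new movies. Wider vessels would suggest lost tone, although unchanged ones would not clear the drug. Then image the same mice awake after several days' washout, in the same warmed tube, with saline on one day and chlorprothixene on another. If the dilation returns with saline and disappears with the drug, you have your answer, and window age is ruled out too.

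Two other things could contribute. Part of your original 15% may have come from the whisking, fidgeting and arousal that the stimulus provoked, so check the stillest awake trials, although I would not expect that alone to leave only 1 to 2%. Sedated mice also regulate temperature poorly and may breathe shallowly, so confirm a core temperature near 37°C and that the tube allows free breathing and airflow. A brief 5% CO2 challenge is useful here, as a good dilation shows that the vessels have reserve and that your measurement can detect it. Only if responses stay flat off the drug would I investigate the windows or the analysis settings.

For the fix, I would return to awake imaging with five to seven days of gradual habituation, rewards, a stiffer head mount and trials triggered after a few seconds of stillness. If they cannot be awake, pilot about 1% isoflurane without chlorprothixene. Dilation usually persists and may be larger but later, so widen your peak search window. Above roughly 1.5%, resting vessels widen and responses can shrink. Another option is medetomidine at about 0.3 mg/kg subcutaneously followed by 0.6 mg/kg/h, with veterinary approval. It usually preserves evoked dilation but alters tone itself. With either drug, collect new baselines and keep the datasets separate.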